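When you track small aquatic animals in multiwell plates for several days, it seems safest to leave the wells open for air and replace evaporated water daily. Yet zebrafish larvae behave more robustly, and for longer, in plates sealed with adhesive film, with no noticeable harm. Open wells lose a noticeable amount of water each day, and topping up does not keep the medium constant: evaporation concentrates the salts, and each refill dilutes them again. These daily swings are a likely explanation for the weaker behavior, although a changing water level could instead make movement harder to detect. If your protocol calls for daily refills, and especially if activity fades over the recording, consider sealing.

1. Place one larva per well in E3 medium in a 96-well plate on the evening of day 4 after fertilization. Whatman 7701-1651 plates work for this.
2. Seal the plate with optical adhesive film, such as Applied Biosystems 4311971. Record with the film left on and no refills.
3. Exclude wells with trapped air bubbles from analysis. Sealing traps bubbles in some wells, so load extra larvae to cover the loss.
4. Before switching a whole project, split one clutch between sealed wells and open wells refilled daily, and record both together for your full duration. Compare survival, final-day activity, day/night contrast and the number of wells lost to bubbles.

Sealing gives usable sleep and activity recordings from day 4 through day 7. That makes it a workable method, though not a proven improvement on open plates. Do not assume it is safe for other species, older larvae, longer recordings, smaller wells or other films, where oxygen supply and demand could differ; run the comparison under those conditions first. If sealed animals do at least as well and you can afford the lost wells, seal your plates. Otherwise, try another film or keep refilling open wells.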